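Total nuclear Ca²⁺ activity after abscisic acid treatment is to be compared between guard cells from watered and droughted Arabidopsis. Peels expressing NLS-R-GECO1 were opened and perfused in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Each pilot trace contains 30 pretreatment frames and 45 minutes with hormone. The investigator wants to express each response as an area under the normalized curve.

Start with what makes a nucleus bright. It has resting fluorescence r and a hormone contribution h(t). In this bath it also has a contribution c(t) from external calcium, since 20 µM CaCl₂ is sufficient to cause repeated nuclear transients, even in 50 mM KCl.

If c averages m during pretreatment, then F₀ = r + m, and

y = (F − F₀)/F₀ = [h(t) + c(t) − m]/(r + m).

Over a treatment of duration T, the area is therefore (H + C − mT)/(r + m), where H and C are the integrals of h and c. The desired quantity is H/r. Because the transients are irregular, a short baseline cannot predict C. Even if C equaled mT, the enlarged denominator would understate the response.

The solution is to remove c experimentally. Open stomata in the complete mixture, then record baseline and hormone treatment in an otherwise identical mixture lacking CaCl₂. Minimize the wait before imaging, as prolonged withdrawal might reduce h.

This behavior is documented for only one nuclear sensor. Test both mixtures with vehicle for the full duration, and confirm that hormone responses survive the omission.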